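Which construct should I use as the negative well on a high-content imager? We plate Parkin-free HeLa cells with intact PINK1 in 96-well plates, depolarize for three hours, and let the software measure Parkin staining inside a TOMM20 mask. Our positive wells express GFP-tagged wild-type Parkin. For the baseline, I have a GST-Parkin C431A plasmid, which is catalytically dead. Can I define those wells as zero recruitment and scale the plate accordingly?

Scaling that way would count real recruitment as zero and understate your other wells. GST dimerizes, so each Parkin bound to scarce phospho-ubiquitin probably brings a partner along. The dead enzyme can then accumulate without the ubiquitination feedback that GFP-tagged Parkin needs. Use GFP-C431A for your low control, with vehicle wells as the baseline. On one plate, compare wild type and C431A with both tags, and add GST-C431A/A320R, which should stay cytosolic because it binds phospho-ubiquitin poorly. Save self-associating tags for deliberately trapping transient partners, such as E2 enzymes.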